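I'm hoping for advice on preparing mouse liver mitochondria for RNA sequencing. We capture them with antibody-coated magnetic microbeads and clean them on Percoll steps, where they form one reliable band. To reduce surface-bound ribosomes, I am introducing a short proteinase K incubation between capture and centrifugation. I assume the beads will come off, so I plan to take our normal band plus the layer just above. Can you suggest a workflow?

Extend your collection downward. Protease can make intact mitochondria band denser, apparently by detaching light membranes from other organelles. In Acanthamoeba, digestion moves them from the 25%/35% Percoll interface to 35%/50%, whereas beads make no difference to the interface reached. The mechanism is unproven and liver may behave differently, so make your first run a paired one.

1. Ensure that there is another interface beneath your normal band, with isotonic 50% Percoll as the bottom layer.
2. Remove protease inhibitors by washing, and hold back some mitochondria as an untreated control.
3. Treat the others for 10 minutes at room temperature, titrating the enzyme to cleave surface proteins while leaving intermembrane-space proteins whole.
4. Move them to ice, bring PMSF to 0.5 mM, and add two volumes of cold buffer with inhibitors. Pellet at 12,000 g for 6 minutes and resuspend gently.
5. Centrifuge both samples on identical gradients, then recover the normal and lower interfaces separately through the tube wall.
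6. Blot for matrix, intermembrane-space and endoplasmic reticulum markers. Sequence the fraction rich in intact mitochondria, wherever it lies.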